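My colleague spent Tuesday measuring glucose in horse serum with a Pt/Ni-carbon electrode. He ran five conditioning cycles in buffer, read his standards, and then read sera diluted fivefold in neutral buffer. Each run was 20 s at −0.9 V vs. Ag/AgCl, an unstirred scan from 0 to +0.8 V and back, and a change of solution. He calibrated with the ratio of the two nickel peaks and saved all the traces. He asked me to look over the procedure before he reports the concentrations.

The cycle needs one more step, which is a 60 s hold at −0.2 V after the scan, in the same solution. Without it, sensitivity declines with use, and the sera, which came last, may read low.

He might expect the −0.9 V pretreatment to refresh the surface, but it does not stop this decline. He should also resist cleaning oxidatively as he would for poisoned platinum. His platinum chiefly produces hydroxide, and glucose reacts at NiOOH. Gluconate plausibly remains attached to that oxidized nickel until a mildly negative potential releases it. Even 0 to +0.2 V is counterproductive.

The hold rests on narrow evidence, and strongly anodic cleaning is untested. He should therefore repeat his highest standard on separate electrodes, with no hold and with holds around −0.2 V, and keep the setting that drifts least. He must inspect both raw peak currents, because their ratio can conceal lost sites.

His conditioning, dilution and ratio can stay. I would recalibrate with the hold included, confirm baseline blanks and spike recovery, and rerun the sera.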